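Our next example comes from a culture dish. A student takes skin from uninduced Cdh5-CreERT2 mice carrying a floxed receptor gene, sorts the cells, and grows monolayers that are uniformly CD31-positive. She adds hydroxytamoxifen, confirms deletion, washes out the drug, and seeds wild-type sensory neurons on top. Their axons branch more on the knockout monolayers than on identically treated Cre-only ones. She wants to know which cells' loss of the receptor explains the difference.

Most of you would start by crediting the endothelial cells, and you would be right. You would hesitate if she had induced a living mouse and counted skin nerves. There, the perineurial sheath also expresses VE-cadherin and recombines with this driver, and receptor loss in it can change branching, so choosing a cell type takes a more selective driver. But perineurial cells lack CD31, and her monolayers were entirely CD31-positive before deletion began. She can report that endothelial loss of the receptor increases axon branching in these cultures.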